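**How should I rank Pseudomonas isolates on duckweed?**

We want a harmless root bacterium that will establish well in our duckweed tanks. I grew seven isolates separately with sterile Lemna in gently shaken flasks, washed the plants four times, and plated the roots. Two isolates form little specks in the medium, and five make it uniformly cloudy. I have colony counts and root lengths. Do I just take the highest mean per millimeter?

**Best answer**

First find out what those four washes removed. Aggregating bacteria can form bulky root biofilms that tear away easily, so your speck formers could score poorly despite being good at reaching new plants. The evidence for this comes from one Bacillus lineage in hydroponics, so check your isolates by photographing spare roots in the liquid and again after rinsing.

Set up two batches per isolate, each with six or more plants, and allow 48 hours for colonization. Rinse with just two slow dips, even if clumps remain. Count one batch immediately. Put each plant from the other into fresh medium with a sterile plant, tracking which is which. Add no bacteria, shake at about 90 rpm for 48 hours, then dip and count the newcomer's root.

For counting, sonicate in 1 mL of saline until yields plateau, and check microscopically for surviving clumps.

CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

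Compare the two rankings by mean log CFU/mm. If they match, take the leader. If they differ and rinsing visibly strips the roots, give the newcomer counts priority. If little comes off, direct counts may suffice.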